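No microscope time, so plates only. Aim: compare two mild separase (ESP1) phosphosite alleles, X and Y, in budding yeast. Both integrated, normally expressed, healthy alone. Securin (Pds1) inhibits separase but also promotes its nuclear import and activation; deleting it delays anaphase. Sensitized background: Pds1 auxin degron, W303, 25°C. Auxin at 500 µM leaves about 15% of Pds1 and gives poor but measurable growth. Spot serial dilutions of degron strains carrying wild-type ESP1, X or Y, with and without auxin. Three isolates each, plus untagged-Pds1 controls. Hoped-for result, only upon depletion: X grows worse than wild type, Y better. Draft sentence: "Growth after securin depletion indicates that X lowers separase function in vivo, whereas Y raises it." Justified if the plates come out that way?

Your isolates, normal expression and untagged controls should take care of clone effects, abundance and auxin toxicity. Poor but measurable growth also leaves room to see changes both ways. The hoped-for plates would therefore show opposite genetic interactions with Pds1 depletion.

To get from there to your sentence, the depleted cells must be growing poorly because they have too little separase function. That is plausible, since Pds1 helps import and activate Esp1, and deletion delays anaphase. But the delay describes timing with no Pds1, whereas your spots measure division and survival over many generations with about 15% left. A modest delay may cost little growth, while mistimed separation can kill.

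Which of Pds1's jobs fails first at 15%? Inhibition requires roughly one securin bound to each separase for as long as it must stay off. Import and activation might need only a passing encounter. The remainder could thus deliver enough active separase while failing to restrain it, and auxin keeps removing Pds1 whether or not the chromosomes are ready.

If activation is limiting, a weaker allele grows worse and a stronger one better, as you propose. If restraint is limiting, a stronger allele grows worse and a weaker one rescues. You would get identical plates with X and Y meaning the opposite, and none of your controls separates these cases.

Plates can still address this if you move separase in a known direction. One extra copy of wild-type ESP1 under its own promoter should help if separase is lacking and hurt if it is insufficiently restrained. If it does neither, the direction stays unresolved.

So the sentence isn't justified by the present design. Add the degron strain with that extra copy, alongside its empty-vector match, to the same plates. Keep your interpretation, with "suggests", if the extra copy rescues like Y, and reverse it if the extra copy harms like X. Until then, the result would support only "X worsens, whereas Y suppresses, the growth defect caused by securin depletion."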